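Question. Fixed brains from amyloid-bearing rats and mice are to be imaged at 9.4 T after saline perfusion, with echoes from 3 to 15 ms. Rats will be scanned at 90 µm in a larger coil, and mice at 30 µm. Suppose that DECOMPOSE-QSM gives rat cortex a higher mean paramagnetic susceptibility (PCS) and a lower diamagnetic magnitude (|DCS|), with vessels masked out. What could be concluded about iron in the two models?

Model answer. Trapped blood is an unlikely explanation, since the brains are perfused and the vessels masked.

However, species changes together with the scale of measurement. Objects smaller than a voxel are mixed with their surroundings, and a fit that separates positive from negative contributions may apportion that mixture differently as the voxel grows.

Plaques are such objects. In fixed amyloid-bearing mouse cortex, coarsening from 30 to 90 µm lowers |DCS| but raises PCS, although simple cancellation would lower both. Dilution of plaques and undersampling of their fields are probably responsible. If rat cortex behaves similarly, it would look richer in iron and poorer in amyloid merely because of its scan.

Nothing can yet be concluded about iron, because resolution alone might produce this pattern. In rats that is a suspicion, which needs its own test. Scan rat tissue near 30 µm, crop k-space to 45, 60 and 90 µm at a constant field of view, and redo everything from unwrapping to decomposition, keeping the kernels' physical sizes. If the bias is present, PCS should climb and |DCS| fall within the same region. Then compare the species at one voxel size, and check any remaining difference against ferritin and amyloid staining.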